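A cloudy tube of bacteria can stay cloudy for an hour after a weakened wall-digesting enzyme is added, and then clear rapidly, possibly because damage must accumulate before cells burst. A short run designed for the normal enzyme declares the weakened one dead.

Plant engineers face something similar. Leaves harvested when fluorescent marker proteins peak, within five days of gene delivery, can show none of the bioplastic that their new genes are capable of making, probably because it accumulates slowly. In both fields, the fast example decides when everyone stops looking.

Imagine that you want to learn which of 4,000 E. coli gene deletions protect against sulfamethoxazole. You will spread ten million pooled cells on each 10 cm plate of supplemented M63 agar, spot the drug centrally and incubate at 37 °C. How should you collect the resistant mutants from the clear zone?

You must choose a stopping time, and the obvious cue is again a fast example, the finished lawn. Protected cells near the drug remain partly inhibited, however, and resemble the sluggish enzyme or the slowly filling leaf. Follow the lawn, and you will miss useful deletions.

Experience supplies the size of the delay. Two days is adequate for other antibiotic classes, but sulfonamides call for about a week. Photograph at 48 hours without treating an empty zone as a negative. Incubate plates of the unmodified parent alongside to reveal background growth, and pick colonies for sequencing on day seven.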